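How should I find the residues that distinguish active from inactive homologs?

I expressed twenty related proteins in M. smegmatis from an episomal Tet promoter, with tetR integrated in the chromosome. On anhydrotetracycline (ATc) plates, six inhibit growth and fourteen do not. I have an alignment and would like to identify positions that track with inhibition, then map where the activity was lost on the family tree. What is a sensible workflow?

First transform all twenty plasmids into cells lacking TetR, because both analyses depend on your inactive labels being right. ATc can leave enough repression to keep an active homolog below its inhibitory threshold, and extra ATc or weaker tetR expression may not help. You would then map losses that never happened.

Use equal DNA amounts and one cell batch, with empty vector, a known inhibitor and no DNA as controls. Check that the same preparations transform uninduced TetR cells normally. Within each host, calculate construct colonies per microgram divided by empty-vector colonies per microgram, and repeat independently.

Inhibitors typically lose three orders of magnitude or more, while others can lose about one. Try a cutoff of 0.01, checking it against your replicates because it may not suit every family.

Relabel as active anything reproducibly positive in either assay. For the remainder, confirm normal growth without TetR and sequence the promoter and insert from those transformants. Then compare alignment columns and map losses. Where a conclusion hinges on one negative, blot its tagged protein beside a known inhibitor, since it may simply be scarce.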